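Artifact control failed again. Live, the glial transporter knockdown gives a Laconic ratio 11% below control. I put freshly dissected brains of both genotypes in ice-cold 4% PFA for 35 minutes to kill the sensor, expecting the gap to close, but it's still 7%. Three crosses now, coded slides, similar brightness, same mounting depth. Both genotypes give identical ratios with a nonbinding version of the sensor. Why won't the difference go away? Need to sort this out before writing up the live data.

Most likely, fixation preserves the difference. Relative Laconic differences can survive 30 to 45 minutes in ice-cold 4% PFA, possibly because crosslinking traps the sensor partly in its lactate-dependent conformation, so your treatment needn't close the gap. Your nonbinding sensor is the better artifact control, and it passed. Together with matched brightness, depth and three coded crosses, it argues that the gap depends on lactate binding.

The fixed readout is less certain outside the mushroom body, so check it in your cells. Incubate control brains in 0 or 40 mM lactate, confirm the difference live, then fix as before. Fix another set first, wash well, and only then apply the two solutions. About eight brains per condition should do. If lactate matters only before fixation, the state is trapped. If it also works afterwards, some sensor is still functional, and retained lactate could explain the gap, so wash longer and recheck.

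For a control that should close the gap, saturate the sensor in both genotypes live with high lactate. Wait for a plateau, and permeabilize if necessary, since the knockdown may slow uptake. A gap that persists at saturation would make me reconsider.

Go ahead and write up the live data with the nonbinding control, and stop treating fixed brains as a negative. If the lactate check passes, they support the direction of your effect, though take its size from the live data. You've also gained a useful way to collect timed samples and image them later.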